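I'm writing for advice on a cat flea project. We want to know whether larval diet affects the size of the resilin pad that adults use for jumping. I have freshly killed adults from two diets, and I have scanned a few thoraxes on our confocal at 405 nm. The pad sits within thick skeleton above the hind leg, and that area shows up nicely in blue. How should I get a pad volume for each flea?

Label the pad with Acridine Orange before measuring it. The surrounding chitinous cuticle is also blue at 405 nm, so a diet that thickens the skeleton could appear to enlarge the pad.

Start with a few fleas. This dye binds other things too, and its visual validation comes from froghoppers and planthoppers. Expose the pads, clear away muscle and photograph them under wide-field ultraviolet with a DAPI filter set. Leave them overnight in 0.01 mg/ml dye in PBS with 1% Triton X-100. Continue only if the staining matches those photographs and survives ethanol dehydration and mounting in methyl salicylate.

Collect two channels: 520–580 nm under 488 nm excitation for resilin, and 410–465 nm under 405 nm excitation for cuticle. Use an unstained flea to offset cuticle's background in the first. Take 1 µm steps with a 25×/0.8 immersion objective.

Trace the pad from the dye, leaving the other blue structures as cuticle. Multiply its voxel count by the calibrated voxel volume, and check that any diet difference persists when you shift the threshold.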